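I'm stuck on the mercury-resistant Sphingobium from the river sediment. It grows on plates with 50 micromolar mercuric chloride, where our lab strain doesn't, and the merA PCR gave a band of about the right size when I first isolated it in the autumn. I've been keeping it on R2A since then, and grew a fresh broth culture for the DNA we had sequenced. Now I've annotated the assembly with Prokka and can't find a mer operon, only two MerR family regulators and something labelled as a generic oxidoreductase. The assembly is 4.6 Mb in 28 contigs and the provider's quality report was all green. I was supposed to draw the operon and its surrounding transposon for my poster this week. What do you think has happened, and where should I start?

Most likely the operon was on a plasmid that was lost during months on R2A without mercury. Start by running the merA PCR on the sequenced DNA and your earliest stock, and plating old and current cultures on mercury.

- If only the early stock is positive, it was lost. Resequence a resistant colony grown with mercury, using long reads to span the transposon, and freeze some.
- If the sequenced DNA is positive, search the assembly and raw reads for merA. BLAST that oxidoreductase today, since Prokka can mislabel MerA.
- If neither search finds it, Sanger sequence the band, which may be nonspecific.

Without a stock, spread plenty of cells from your oldest plate onto mercury. For the poster, show the resistance data and label the operon as unconfirmed.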